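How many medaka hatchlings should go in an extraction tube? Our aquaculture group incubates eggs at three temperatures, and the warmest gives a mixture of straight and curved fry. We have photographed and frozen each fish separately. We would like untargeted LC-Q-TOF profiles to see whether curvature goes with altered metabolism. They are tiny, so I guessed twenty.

Start with one photographed hatchling per tube, and pool spare controls only for quality control. On a sensitive Q-TOF, a five-day zebrafish larva can supply as many filtered features as ten, so twenty medaka may gain you nothing while averaging away the differences between fish.

Experience varies among laboratories, and applying this to medaka is an extrapolation. Test it by extracting one, two and ten spare fry, each sample in 500 µL of 80% isopropanol. Stay with individuals unless they clearly lose filtered features or metabolites that matter to you.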